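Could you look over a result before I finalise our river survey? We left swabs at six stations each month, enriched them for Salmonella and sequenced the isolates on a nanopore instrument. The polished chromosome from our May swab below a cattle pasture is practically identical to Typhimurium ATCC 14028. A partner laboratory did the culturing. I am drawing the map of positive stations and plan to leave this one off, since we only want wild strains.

Dropping that station could erase a real detection. This control strain has descendants in rivers and livestock whose core genomes can be indistinguishable from laboratory stocks, so even perfect polishing cannot make the match reveal its origin.

First, find out whether and when your partner or your own group handled 14028. Next, search the complete assembly for engineered markers, which indicate laboratory origin, and newly gained natural plasmids or prophages, which favour outside circulation. Finding neither is uninformative. Then verify the sources of related isolates and have another laboratory test a fresh swab. Meanwhile, map the station as provisionally positive.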